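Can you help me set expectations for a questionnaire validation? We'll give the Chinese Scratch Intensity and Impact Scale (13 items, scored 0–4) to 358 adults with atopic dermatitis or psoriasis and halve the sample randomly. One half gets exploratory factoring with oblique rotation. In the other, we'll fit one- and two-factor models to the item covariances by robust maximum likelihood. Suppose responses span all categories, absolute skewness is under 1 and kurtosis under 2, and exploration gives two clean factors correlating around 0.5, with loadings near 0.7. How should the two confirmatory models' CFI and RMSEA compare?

I picture a patient working through the form, recalling how hard they scratched and how much it disrupted life, then squeezing each judgement into one of five boxes. Their itch may vary from day to day, but all 13 answers come within minutes, so they describe essentially one state. Random splitting means both halves should reflect the same mix of patients and states.

My first concern is those five boxes, because maximum likelihood on covariances treats them as continuous. Heavy piling at opposite ends can distort correlations and even create factors from items with similar distributions. Here, though, all categories are used and skewness and kurtosis are modest. I expect slight attenuation, with the robust correction handling the mild non-normality. That is far too little to manufacture two clean factors correlating at only 0.5.

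I also wonder whether similarly worded items share variance beyond their factor. A pair or two could worsen the two-factor fit somewhat, but strong overlap would probably have disturbed the exploratory solution, and it would burden the one-factor model too.

To size the contrast, I take loadings of 0.7, which imply correlations of about 0.49 within a factor and 0.25 between factors. A single factor cannot reproduce those two blocks, and 179 people should be ample to expose the mismatch.

So I expect the two-factor model to have a clearly higher CFI and lower RMSEA. As rough estimates, it should give a CFI of 0.95–1.00 and an RMSEA of about 0.06 or less on 64 degrees of freedom. With the items divided fairly evenly, the one-factor model should give a CFI around 0.75 and an RMSEA around 0.14 on 65 degrees of freedom. A very uneven division would narrow the gap without reversing it.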